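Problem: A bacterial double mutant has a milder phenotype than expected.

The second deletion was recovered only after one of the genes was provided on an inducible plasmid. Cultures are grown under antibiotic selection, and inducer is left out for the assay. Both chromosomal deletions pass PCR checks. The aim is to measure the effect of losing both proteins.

Possible cause: Background expression may be softening the phenotype, and selection and vector load can alter it further. The plasmid may be unnecessary, since recombination bias or a slight growth handicap can obstruct recovery of a viable mutant.

Remedy: Attempt to remove it.

1. Archive the strain. Transfer independent cultures 1:1,000 daily for several days in rich medium free of antibiotic and inducer.
2. Replica plate colonies from every transfer, retaining the earliest that lose resistance.
3. Confirm the deletions and plasmid loss by PCR, including a reaction inside the provided gene.
4. Sequence parent, carrier and cured genomes, and report all differences.
5. Restore any additionally mutated gene and verify expression. Reduced growth points to suppression. Separately, disrupt it in the parent and test the phenotype.
6. Measure phenotype and growth against plasmid-free wild type and singles in unsupplemented medium.

If this fails: The supporting evidence covers only one gene pair. Use depletion when the mutant retains a plasmid that controls readily lose, or cured clones are severely impaired or suppressor-dependent. Quantify residual protein and describe the cells as depleted.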